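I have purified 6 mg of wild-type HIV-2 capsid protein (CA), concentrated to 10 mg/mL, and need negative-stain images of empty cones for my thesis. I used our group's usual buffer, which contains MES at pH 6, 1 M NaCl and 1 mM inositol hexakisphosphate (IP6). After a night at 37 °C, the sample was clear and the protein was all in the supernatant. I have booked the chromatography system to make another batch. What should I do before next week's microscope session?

Calling this batch inactive could mean discarding good protein. HIV-2 CA assembly depends on the anion, and NaCl can fail even at 3 M with IP6. In 1 M glutamate, clouding usually begins within minutes. Change the pH too, because the acidity that gives HIV-1 cones gives mostly small spheres with HIV-2.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, with 1 µL of water.
2. Add 52 µL of your protein last, giving about 200 µM CA.
3. Incubate for one hour at 37 °C, or several hours if clouding is slow.
4. Put 3.5 µL of unpelleted reaction on a grid for 90 seconds, then wash and stain with 2% uranyl acetate.

Expect cones and tubes with some spheres. For more cones, concentrate your stock and raise CA toward 500 µM.

Results differ between labs, so run a matched NaCl reaction at pH 7.0 and inspect both grids before you purify anything again.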